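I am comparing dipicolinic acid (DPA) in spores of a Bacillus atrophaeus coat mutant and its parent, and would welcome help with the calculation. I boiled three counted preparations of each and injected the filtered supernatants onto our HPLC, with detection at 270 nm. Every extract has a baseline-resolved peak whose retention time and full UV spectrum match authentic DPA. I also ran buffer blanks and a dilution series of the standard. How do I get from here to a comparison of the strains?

Your detector sees the DPA after a column has separated it from the rest of the extract. That settles how to treat these data.

When a whole supernatant is read in a cuvette, proteins, nucleotides and other compounds all add to A270, and a mutant lacking DPA can appear normal. Such readings need an unboiled partner for each preparation and a terbium fluorescence check. You have a resolved peak with the right retention time and spectrum in both strains, so that pooled background is not part of your measurement. Go ahead with ordinary calibration.

1. Integrate the DPA peak consistently in all runs, and inspect the blanks for carryover.
2. Fit peak area against concentration for the standards, and make sure your samples fall within the linear range.
3. Convert each area to concentration, allowing for any dilution.
4. Calculate DPA per spore as concentration × extract volume / spores extracted.
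5. Report the mutant-to-parent ratio with a confidence interval, treating the independent preparations as your replicates.

If the strains agree closely, you can report similar DPA content.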